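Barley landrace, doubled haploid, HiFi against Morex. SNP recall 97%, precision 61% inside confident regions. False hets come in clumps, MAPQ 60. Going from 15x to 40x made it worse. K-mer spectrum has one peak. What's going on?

My best bet is that your landrace carries duplicated sequence that is absent or collapsed in Morex. Reads from the extra copies pile onto the only available locus, and the differences between copies become hets. Confident regions limit where calls are scored, but not where reads come from. MAPQ is 60 because the reference offers no competing placement, and more depth pushes more of these differences past the calling threshold. The single k-mer peak argues against real heterozygosity or a substantial mixture.

Open a dozen clumps in IGV. Extra copies should give roughly double depth or more, with consistent read haplotypes and often clipping at the edges. If depth is normal, look for divergent repeat reads replacing a locus your line lacks, or errors in the truth set.

The best fix is to assemble the 40x reads with hifiasm using -l0, align the contigs to Morex with minimap2 (start with asm5), and call from one-to-one alignments. Mapping the offending reads to that assembly also settles the diagnosis, since they should separate onto different loci and lose their hets. If your truth comes from the same assembly, you will need independent validation.

For a quick fallback, mask het clusters and windows above about 1.7 times median depth, then remove the remaining hets. Mask whole clumps because homozygous calls inside them are also suspect, and check how much recall that costs. A repeat-aware aligner such as Winnowmap2 cannot give these reads a correct placement and may do worse than minimap2, so benchmark it before switching.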